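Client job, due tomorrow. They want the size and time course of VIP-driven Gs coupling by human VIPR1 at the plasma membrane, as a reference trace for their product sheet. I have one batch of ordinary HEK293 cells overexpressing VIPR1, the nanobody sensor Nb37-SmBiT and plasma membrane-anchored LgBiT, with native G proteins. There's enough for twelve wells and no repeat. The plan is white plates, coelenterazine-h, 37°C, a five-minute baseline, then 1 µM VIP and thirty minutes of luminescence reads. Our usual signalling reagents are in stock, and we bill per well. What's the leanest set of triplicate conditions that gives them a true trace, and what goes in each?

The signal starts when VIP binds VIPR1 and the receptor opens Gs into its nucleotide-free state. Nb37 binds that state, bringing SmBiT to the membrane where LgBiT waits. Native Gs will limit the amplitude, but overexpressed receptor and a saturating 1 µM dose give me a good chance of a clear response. As VIP fills those abundant receptors, they also activate Gq/11 in the same membrane. Anything that then draws Nb37 towards LgBiT makes identical light, so can I be sure only Gs does? I would expect a Gs-directed nanobody to be selective, and first principles give me no reason to predict a failure. Limited experimental evidence is the only source for the catch, which is that Nb37 recruitment also has a Gq/11-dependent component. For surface VIPR1 it tends to be an early, short-lived addition to the response. I could see it by overlaying traces with and without a Gq/11 inhibitor, but to deliver Gs alone I simply need to block it. Substrate decay still calls for vehicle wells, treated the same way.

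I'll run six wells of sensor cells with coelenterazine-h, all given 1 µM YM-254890 thirty minutes beforehand and kept in it, because otherwise I risk reporting a mixed trace. After the baseline, three get 1 µM VIP and three get vehicle. I'll normalise each to its baseline, subtract the vehicle mean and label the result as Gs coupling with Gq/11 inhibited.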